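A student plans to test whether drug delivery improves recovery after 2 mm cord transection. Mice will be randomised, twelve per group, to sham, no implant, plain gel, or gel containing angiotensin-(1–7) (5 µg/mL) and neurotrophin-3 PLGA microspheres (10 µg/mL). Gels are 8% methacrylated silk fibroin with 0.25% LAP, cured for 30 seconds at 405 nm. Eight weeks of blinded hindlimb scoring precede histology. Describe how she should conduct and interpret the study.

Each comparison has a distinct job. Sham against no implant establishes the deficit, plain gel against no implant measures the scaffold's contribution, and loaded against plain gel tests the drug package. The curing conditions are mild and conventional, and both gel groups share them.

One risk is incomplete transection, since a little spared ventral tissue can support considerable movement. To create a false benefit, sparing would have to cluster in the loaded group. That is unlikely with a visibly cleared 2 mm gap and allocation revealed only after cutting.

A second is that lumbar circuits can produce hindlimb movements without input from the brain, and neurotrophin-3 may enhance them. This could account for a modest score increase, so it limits claims about regeneration, although the functional comparison remains valid.

The dose also needs stating precisely. The gap holds roughly 3–5 µL, giving about 15–25 ng of angiotensin-(1–7) and 30–50 ng of neurotrophin-3 if 10 µg/mL refers to the protein. If it refers to microsphere mass, the protein dose is far smaller and a negative result would say little about it. Her formulation record will settle this.

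She can proceed with the four groups, keeping lesion level, gel volume and curing constant, and providing analgesia and bladder expression at least twice daily. She should confirm paralysis after surgery, score weekly on the Basso Mouse Scale, and prespecify loaded against plain gel as the primary comparison. Histology should assess lesion completeness, scarring and axons entering or crossing the gap. Shams should stay near 9 and untreated mice around 0–2. A sustained advantage over plain gel would show that the combined formulation improves recovery, whereas equal gains in both gel groups would credit the scaffold. Separating the two drugs or claiming synergy would require single-drug groups, and proving reconnection would require tracing and ideally retransection.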